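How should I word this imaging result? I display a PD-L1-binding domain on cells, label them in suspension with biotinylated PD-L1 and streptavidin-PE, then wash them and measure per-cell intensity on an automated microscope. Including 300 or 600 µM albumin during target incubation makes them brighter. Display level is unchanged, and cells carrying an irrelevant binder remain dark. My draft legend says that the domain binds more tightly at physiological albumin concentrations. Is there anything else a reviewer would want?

That legend would credit your domain with an affinity gain that may belong to the assay. With these staining reagents, abundant albumin can boost the signal of quite unrelated target binders. Your dark cells cannot expose this, since they have no bound target to begin with.

Repeat the whole albumin series at fixed PD-L1, adding cells that display a different scaffold recognizing PD-L1. Neither that protein nor the display tag should bind albumin. Keep your negatives and use identical exposures. The effect rests on limited flow cytometry evidence, so these cells must establish the baseline for your microscope.

For each construct, compute (PE − background)/display and normalize to zero albumin. Divide your domain's curve by the comparator's. If the result hovers around one, write "PD-L1 binding was retained in albumin." If it sinks, competition is possible despite the brighter images. Treat this division as a rough, unvalidated correction, best done at matched occupancy and repeated with another comparator.

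To say "more tightly," you would need independent kinetics, or PD-L1 titrations with and without albumin, each fitted to its own plateau.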